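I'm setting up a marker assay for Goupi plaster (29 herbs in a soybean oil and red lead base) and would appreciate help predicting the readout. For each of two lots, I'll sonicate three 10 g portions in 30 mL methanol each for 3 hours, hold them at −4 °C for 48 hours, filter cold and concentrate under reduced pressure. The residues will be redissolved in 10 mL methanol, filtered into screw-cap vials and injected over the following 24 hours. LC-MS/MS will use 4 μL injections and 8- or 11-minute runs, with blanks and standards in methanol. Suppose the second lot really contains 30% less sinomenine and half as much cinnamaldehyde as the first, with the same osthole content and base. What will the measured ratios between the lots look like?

Because both lots share a base and workup, any constant fractional loss cancels in their ratio. That covers incomplete extraction, retention in the chilled fat and, to a good approximation, ion suppression. What matters is whether something treats the lots differently.

One candidate is the day spent waiting for injection. Cinnamaldehyde can evaporate, oxidise or form an acetal in methanol, and sinomenine can oxidise. However, cinnamaldehyde boils near 250 °C and will scarcely escape from dilute solution in a capped vial, while those reactions should be slow without strong acid, heat or bright light. I would roughly expect changes of a few percent at most. Even a 5% loss confined to the second lot would only move 0.50 to about 0.48, so injection timing should not alter your conclusion.

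Concentration under reduced pressure is a likelier place to lose cinnamaldehyde, especially if the residue sits warm under vacuum. The oily residue helps retain it, though, and using the same bath temperature and endpoint should remove similar fractions from both lots. This may lower absolute contents and add some scatter, but is unlikely to obscure a twofold difference.

With responses inside your calibration range, expect second-to-first-lot ratios of about 0.70 for sinomenine, 0.50 for cinnamaldehyde and 1.0 for osthole, with cinnamaldehyde probably the least precise. Your procedure is suitable for that comparison as planned.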